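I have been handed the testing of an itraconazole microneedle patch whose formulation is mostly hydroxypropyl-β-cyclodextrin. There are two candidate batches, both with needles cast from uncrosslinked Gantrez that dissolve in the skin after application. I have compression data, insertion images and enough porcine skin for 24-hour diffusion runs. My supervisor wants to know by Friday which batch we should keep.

Gantrez alongside so much cyclodextrin makes me pause. Crosslinked Gantrez/PEG needles, which are supposed to be withdrawn whole, can leave tips behind under a reservoir rich in that excipient. But mine are dissolving needles, so staying in the skin is their job. There is no intact removal to protect, and a glucose control for breakage would answer nothing. I will proceed as usual by checking dry strength and insertion, confirming that the needles dissolve, and measuring drug in the skin and receptor fluid. Then I will recommend the batch that inserts reliably and delivers best.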